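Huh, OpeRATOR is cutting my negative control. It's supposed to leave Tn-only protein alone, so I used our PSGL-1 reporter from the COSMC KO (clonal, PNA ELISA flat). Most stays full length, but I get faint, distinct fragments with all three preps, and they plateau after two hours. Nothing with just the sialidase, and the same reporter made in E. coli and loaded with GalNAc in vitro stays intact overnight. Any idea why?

My bet is a little real core 1 on your reporter. The plateau suggests a small susceptible population, and your controls argue against Tn cleavage or a stray protease.

1. Residual T-synthase (C1GALT1) activity is likeliest. COSMC is only its chaperone, so a little enzyme may still fold. This may not happen in every line, so check yours. Repeat the ELISA after sialidase, though PNA can miss traces even then.
2. Core 3 is possible if your cells express B3GNT6, which common lines rarely do. It needs no COSMC, escapes PNA and may be cut weakly.

To distinguish them, pretreat a few micrograms overnight with sialidase and beta-1,3-galactosidase, then add OpeRATOR, running wild-type reporter alongside. Losing the fragments points to core 1, and that pretreatment also cleans up your control. If they persist, check their N-terminal glycans by electron-transfer MS, allowing Hex1HexNAc1 alongside Tn and core 3.

Knocking out C1GALT1 (or B3GNT6 for core 3) is the lasting fix. Meanwhile, use the GalNAc-loaded E. coli reporter as your negative.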